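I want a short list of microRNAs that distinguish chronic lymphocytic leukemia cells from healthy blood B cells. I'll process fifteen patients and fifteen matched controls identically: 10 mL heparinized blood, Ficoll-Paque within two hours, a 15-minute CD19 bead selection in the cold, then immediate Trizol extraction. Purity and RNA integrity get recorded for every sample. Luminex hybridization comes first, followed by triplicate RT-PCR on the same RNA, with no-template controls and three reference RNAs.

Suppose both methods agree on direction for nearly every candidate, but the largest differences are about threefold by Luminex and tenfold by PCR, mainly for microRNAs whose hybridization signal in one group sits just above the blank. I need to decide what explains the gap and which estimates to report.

The position of the discrepant microRNAs, just above the blank, is your best clue. Luminex reports fluorescence from captured target plus bead background and nonspecific hybridization, so an absent microRNA still gives a reading. For illustration, true signals of 10 and 100 on a background of 35 read as 45 and 135, turning tenfold into threefold. Subtracting the blank helps, but it leaves a noisy denominator and doesn't remove cross-hybridization from related sequences. PCR usually stays proportional at much lower abundance.

Could PCR be exaggerating instead? Assuming perfect doubling when the true factor is 1.9 would turn roughly eightfold into tenfold, far short of explaining your gap. Shifting reference RNAs would displace all the ratios in one direction, without singling out those near the hybridization floor. Very late amplification is less reliable, though, so check that the low group lies within each assay's linear range and well clear of the no-template controls.

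I also considered whether binding CD19 stimulates the cells. Fifteen cold minutes followed by immediate lysis leaves very little opportunity for mature microRNA levels to change severalfold. Besides, both methods measure the same RNA, so any change during selection would reach both and couldn't explain their disagreement.

The likeliest explanation is that background compresses the Luminex ratios. Report the reference-normalized, efficiency-corrected PCR fold changes with confidence intervals, and present Luminex as the screen that supports their direction, flagging its near-blank ratios as probable underestimates. Don't average the two. Where the low group falls below PCR's quantification limit, report a lower bound on the difference. A dilution series of a high-expressing sample on both platforms should show Luminex flattening while PCR stays linear. Build your short list from concordant candidates with the clearest PCR separation between patients and controls, describing the agreement as technical confirmation because the RNA was shared.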